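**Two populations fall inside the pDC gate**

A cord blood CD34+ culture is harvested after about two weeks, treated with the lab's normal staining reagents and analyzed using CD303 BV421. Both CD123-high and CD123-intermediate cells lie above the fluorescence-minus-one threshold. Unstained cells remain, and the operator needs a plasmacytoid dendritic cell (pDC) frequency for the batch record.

**Likely cause:** The intermediate signal may be nonspecific binding, probably to CD64. Conventional Fc blocking can fail, and controls omitting the antibody cannot reveal it.

**Remedy:** Combine purified human IgG and TruStain FcX, starting with 2.5 µL apiece in 50 µL. Incubate cells for 15 minutes at room temperature and stain without washing. Evidence is limited, so run unblocked and single-blocker tubes alongside. Expect intermediate staining to nearly vanish while CD123-high staining holds. Count only CD123-high cells retaining CD303, and check persistent intermediate signal against CLEC4C mRNA in sorted cells.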